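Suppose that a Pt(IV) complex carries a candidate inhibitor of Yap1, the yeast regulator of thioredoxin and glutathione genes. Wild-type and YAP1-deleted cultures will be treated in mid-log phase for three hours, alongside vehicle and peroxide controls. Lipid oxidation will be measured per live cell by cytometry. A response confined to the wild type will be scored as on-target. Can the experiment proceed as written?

Unequal growth might seem troublesome, but a per-cell readout does not depend on the final cell count. The weak point is that one gene is both the proposed target and a supplier of the reducing power that unmasks the drug. Removing such a gene can lower the effective dose, which imitates removal of the target.

The Yap1 mutant may thus liberate less inhibitor and less platinum(II). Oxidation really caused by the metal would then disappear, and be wrongly assigned to Yap1 inhibition. This concern comes from Nrf2-knockout mammalian cells, where the evidence is mixed, and it needs testing in yeast.

As written, the design cannot establish the mechanism. Peroxide excludes only an assay ceiling, and high resting oxidation can coexist with slow activation. Glutathione content is no guide either way, since protein cysteines can be the main reductant.

Add matched doses of free cisplatin, free inhibitor and their mixture to both strains. Cisplatin bypasses reduction, so its success in a mutant that ignores the complex would point to a delivery problem. Then make the deciding measurements on washed cells at one, three and six hours: total platinum for uptake, and intact complex and liberated inhibitor by LC-MS for release. Count the lost response as evidence for the target only if the strains agree on both.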